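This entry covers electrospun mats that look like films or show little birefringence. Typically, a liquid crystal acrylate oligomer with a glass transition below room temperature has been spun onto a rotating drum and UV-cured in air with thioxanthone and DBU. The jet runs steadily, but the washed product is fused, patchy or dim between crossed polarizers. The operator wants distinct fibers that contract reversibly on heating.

The deposit lands above its glass transition, so nothing fixes it until it crosslinks. Cooling the drum to slow fusion also risks delaying that step. Moderate heating can improve shape and alignment together, probably through faster propagation, more mobile chain ends and less oxygen inhibition.

1. Measure the clearing point of the uncured oligomer, and keep the collector below it.

2. Make the main change by heating the drum surface to about 50 °C with an infrared lamp. Keep the chamber near 26 °C.

3. Use 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s. Start with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.

4. Obtain spinnability by branching short diacrylates with a tetrathiol, since long linear chains dilute the reactive ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Begin near 0.3 g/mL in chloroform, raising branching and concentration for shorter precursors.

5. Spin matched heated and unheated mats, and wash them in dichloromethane. Check shape by electron microscopy and alignment by polarized microscopy, as these can fail separately. Treat either failure as slow curing first.

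6. Vary precursor length to scan theoretical crosslink density, (4 − 3R)/(2Mn + RM), with Mn and M the precursor and tetrathiol molar masses. Multiply mol/g by 1,000 for mmol/g, and explore around 1 mmol/g initially. Loose networks lose their order, while tight ones hardly actuate.

7. Confirm by load-free thermal cycling and X-ray scattering. A Hermans factor of roughly 0.5–0.7 indicates good alignment.

Let your own comparison decide, because the support for heating is qualitative and comes from a single chemistry. The best temperature is unknown, chilling is untested, and faster drying may contribute. Heating may not help fibers that turn glassy on landing, clear at low temperatures or already cure quickly under nitrogen.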